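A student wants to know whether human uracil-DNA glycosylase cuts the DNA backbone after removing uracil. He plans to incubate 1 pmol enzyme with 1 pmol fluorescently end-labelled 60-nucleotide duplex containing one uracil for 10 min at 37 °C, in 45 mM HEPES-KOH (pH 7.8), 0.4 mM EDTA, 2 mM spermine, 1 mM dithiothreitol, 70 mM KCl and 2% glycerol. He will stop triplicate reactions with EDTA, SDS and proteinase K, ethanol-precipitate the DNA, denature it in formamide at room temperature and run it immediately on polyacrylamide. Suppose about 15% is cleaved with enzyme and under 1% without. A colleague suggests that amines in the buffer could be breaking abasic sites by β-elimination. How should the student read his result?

He should not read the 15% as evidence that the glycosylase cuts the backbone. The likeliest explanation is that the enzyme removes uracil and spermine then breaks some of the resulting abasic sites.

The colleague is right, although the amines differ greatly in importance. HEPES has only tertiary amines, which cannot form a Schiff base with the ring-opened sugar, so it should cause little cleavage in ten minutes at pH 7.8. Spermine has primary and secondary amines, binds DNA as a polycation and efficiently promotes β-elimination. At 2 mM and 37 °C, it could readily account for cleavage on this scale.

The no-enzyme control does not exclude this, even though it contains the same buffer. Without glycosylase, the uracil stays in place and spermine has no abasic site to attack. Chemical cleavage will therefore look enzyme-dependent in every replicate. Equimolar enzyme should also remove nearly all the uracil within ten minutes, so most abasic sites have evidently remained uncut, as expected for a glycosylase without lyase activity.

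He should repeat the reaction with and without spermine, keeping the gentle workup, and treat a portion of each with hot NaOH to reveal the total number of abasic sites. If omitting spermine brings cleavage close to background while alkali still gives nearly complete cleavage, the enzyme is removing the base and leaving the backbone intact.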